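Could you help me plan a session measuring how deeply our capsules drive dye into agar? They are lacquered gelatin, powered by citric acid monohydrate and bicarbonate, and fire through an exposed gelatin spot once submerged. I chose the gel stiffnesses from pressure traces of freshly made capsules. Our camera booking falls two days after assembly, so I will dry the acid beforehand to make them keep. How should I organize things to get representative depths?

Keep the acid undried, and instead assemble the capsules and heat-seal them in foil at 15–19% relative humidity. Store them at room temperature without desiccant. The acid's water speeds gas production, and submerged gelatin apparently loses strength while it waits. Drying could thus remove over half your burst pressure, making the depths unrepresentative. Allow longer recordings, because stored capsules fire later. This approach has had little testing, so confirm beforehand that at least five stored capsules reach pressures similar to five fresh ones, and only then commit to your gels.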